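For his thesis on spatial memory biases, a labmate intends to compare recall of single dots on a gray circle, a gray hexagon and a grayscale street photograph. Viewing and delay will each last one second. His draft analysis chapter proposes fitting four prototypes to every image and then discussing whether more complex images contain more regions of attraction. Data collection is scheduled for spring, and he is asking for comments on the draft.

The chapter needs a different design, because every image will return the four regions he imposed. Remembered dots passed along a succession of people settle into graded clusters. On geometric figures these sit toward edges and vertices and exceed the classic prototypes in number. For photographs, even raising the count to 20 gives a poor approximation.

He should specify serial reproduction, with about 500 uniformly random starts per image. Each reproduction, collected with the image randomly offset, becomes the stimulus for a newcomer to that chain. After about 20 passes, he should confirm that the distribution has leveled off. Gaussian smoothing of the final positions should use 0.025 of image size for the shapes and 0.04 for the street.

Peak totals depend on smoothing and sample size, so they are not validated numbers of attractors. Any total must appear with its kernel width and viewing conditions, especially as his kernels will differ. I recommend rewriting the chapter around the three complete maps, comparing their regions' positions, strengths and elongation.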